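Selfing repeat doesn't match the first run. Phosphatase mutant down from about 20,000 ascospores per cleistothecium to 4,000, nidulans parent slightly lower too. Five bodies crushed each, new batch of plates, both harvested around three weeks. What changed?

The new plates are my first suspect, since the parent dropped too and the mutant may be more sensitive to medium composition, depth or drying. Sampling comes a close second, because cleistothecia vary enormously and five is too few. A few days' difference in age could also matter if the mutant matures slowly.

First, crush ten to twenty more per strain individually, checking that each breaks fully. Counts spanning both earlier results suggest sampling. Count again a week later, when a rise would indicate delay.

If they stay low, compare old and new batches side by side, or remake the original recipe, checking the nitrogen source and supplements. Use three plates per strain per batch, match volume, inoculum, taping, picking position and harvest day, and express yields relative to the parent. If depth or taping differed between runs, also try deep, untaped plates (40 to 45 mL per 9 cm dish), since the occasional mutant seems to need moderate oxygen restriction.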